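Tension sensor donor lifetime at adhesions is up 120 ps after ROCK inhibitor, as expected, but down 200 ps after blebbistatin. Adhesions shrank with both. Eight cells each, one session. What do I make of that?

I'd suspect blebbistatin fluorescence. Both drugs seem to have reduced contractility, since adhesions shrank, and blebbistatin emits under blue excitation, which can pull the fitted lifetime down.

However, check which direction you expect. In a standard stretch sensor such as TSMod, less tension means more FRET and a shorter donor lifetime. Unless yours works in reverse, the ROCK inhibitor result is the surprising one, and the blebbistatin drop could be partly real.

- Look at donor counts and cell-free background in the existing data. A rise after blebbistatin points to drug fluorescence, which treated untransfected cells would confirm.
- Reanalyse adhesions of similar size and brightness. Shrinking adhesions give fewer photons and include more cytoplasmic signal, which can bias either result.
- Run a force-insensitive control, such as the tailless sensor, and a donor-only construct with both drugs. Shifts in these aren't tension, and the untreated tailless value shows where full unloading should land. Subtracting those shifts won't reliably correct for drug fluorescence, because its share of the photons depends on each adhesion's brightness.

Next time, use para-aminoblebbistatin at about 20 to 50 µM, as it is much less fluorescent and phototoxic. If that's unavailable, latrunculin offers another way to unload adhesions, provided you image before they disappear. Check either on untransfected and donor-only cells first.

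Eight cells in one session is too little to establish opposite effects. Aim for 15 to 20 per condition on each of three days, imaged before and after treatment, with a vehicle control.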